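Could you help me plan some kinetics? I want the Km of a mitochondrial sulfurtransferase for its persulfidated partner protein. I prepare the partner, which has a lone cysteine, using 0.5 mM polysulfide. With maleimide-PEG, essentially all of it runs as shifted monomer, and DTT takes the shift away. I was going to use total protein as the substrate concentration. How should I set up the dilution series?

Hold off on diluting until you know what the substrate is. Your stock could be entirely sulfur-bridged dimer that falls apart during labeling and gives exactly that gel. Load some with no maleimide-PEG beside your two existing conditions, using non-reducing SDS-PAGE and no boiling. In that lane, measure dimer as a fraction of dimer plus monomer. If it is negligible, dilute to bracket your expected Km, allowing that longer sulfur chains may be present. Otherwise, total protein overstates free persulfide, and your Km could describe a mixture or the dimer itself. Isolate monomer and recheck it unlabeled first.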